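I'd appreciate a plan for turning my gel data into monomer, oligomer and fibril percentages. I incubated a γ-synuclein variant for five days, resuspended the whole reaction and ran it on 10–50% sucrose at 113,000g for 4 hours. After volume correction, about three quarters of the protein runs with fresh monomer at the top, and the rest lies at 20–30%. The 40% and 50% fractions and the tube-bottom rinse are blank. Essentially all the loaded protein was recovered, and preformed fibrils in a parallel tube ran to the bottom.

Read the percentages directly from the gradient you have. Divide the protein in each zone by the total recovered, which gives about 75% monomer, 25% oligomer and no detectable fibril. A preliminary pelleting spin matters when protein reaches the dense layers, where fibrils and dense oligomers can overlap. Your dense layers and tube bottom are empty, with good recovery, so there is nothing for that spin to resolve. Report the 20–30% material as light oligomers, and note that small or unstable ones may have run as monomer.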